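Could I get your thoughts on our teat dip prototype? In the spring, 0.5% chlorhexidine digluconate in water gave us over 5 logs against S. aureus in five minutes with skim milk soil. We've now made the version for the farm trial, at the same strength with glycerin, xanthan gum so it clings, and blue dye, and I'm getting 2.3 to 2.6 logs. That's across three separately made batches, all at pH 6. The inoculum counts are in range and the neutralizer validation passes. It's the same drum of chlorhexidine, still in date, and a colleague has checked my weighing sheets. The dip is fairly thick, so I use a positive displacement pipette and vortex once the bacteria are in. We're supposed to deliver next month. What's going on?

The xanthan is very likely responsible. It is anionic and binds cationic chlorhexidine, leaving much less free to kill even though your weighing is correct. In order of likelihood, I'd consider these causes:

1. The gum is binding the active. Replace it with nonionic hydroxyethylcellulose, starting at 0.5 to 1% and adjusting for cling. Hypromellose is a good fallback, but avoid carbomer and carboxymethylcellulose, which are also anionic.

2. The dye is contributing. Many blues, including Brilliant Blue FCF, are anionic and can precipitate chlorhexidine. Reduce the level or use a compatible dye permitted for teat dips.

3. The thickness is slowing mixing and contact. If an equally thick cellulose version also underperforms, reduce the polymer.

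To separate them, run one test with milk soil, comparing 0.5% chlorhexidine alone, with xanthan, with dye, with glycerin, and in the complete formula made with hydroxyethylcellulose. I'd expect the xanthan sample to fail and the glycerin to make little difference.

Order the new thickener now, and hydrate it fully in deionized water before adding the chlorhexidine. Adjust pH with gluconic or lactic acid to avoid poorly soluble salts. I wouldn't compensate with extra chlorhexidine, which raises irritation and residue concerns. Retest the new batch fresh and after two weeks at 40°C, which should still fit your delivery date.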